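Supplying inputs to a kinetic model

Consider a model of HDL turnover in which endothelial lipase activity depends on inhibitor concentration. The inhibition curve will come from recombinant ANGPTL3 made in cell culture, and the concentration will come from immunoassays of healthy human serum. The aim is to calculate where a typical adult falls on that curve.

The curve and the concentration come from different molecular populations. Cultured cells release mainly inhibitory trimer, whereas serum's most abundant form is full-length monomer, which probably cannot inhibit. Entering total ANGPTL3 would place the adult too far along the curve.

Measure trimers by using monoclonal 1G12 for both capture and detection, with a verified trimer standard. Monomers, having one epitope, give little signal. Check any replacement clone in size-fractionated serum spiked separately with trimer and monomer. Treat predictions for the body as unvalidated, and enter trimer and separately measured ANGPTL3/8 as the inhibitor inputs.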